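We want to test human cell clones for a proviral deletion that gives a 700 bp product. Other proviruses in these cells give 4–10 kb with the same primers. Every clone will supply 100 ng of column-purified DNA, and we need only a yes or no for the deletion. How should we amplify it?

Inhibitors are the common concern, but column purification should take care of them. You do have templates of unequal length sharing primers, and over many cycles the quicker ones can gain ground.

That matters when the slower ones must be recovered too. For such work, four ten-cycle rounds, with bead cleanup and one-third transfer into fresh mix, retain 0.7–10 kb far better than compounded guesses of efficiency suggest.

You, however, are asking only about the shortest product. Any length bias favours it, so whether that bias is mild or overwhelming cannot change your answer. Run one ordinary PCR of 30–35 cycles with about a minute of extension, include your usual positive and no-template controls, and score the 700 bp band on a gel.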